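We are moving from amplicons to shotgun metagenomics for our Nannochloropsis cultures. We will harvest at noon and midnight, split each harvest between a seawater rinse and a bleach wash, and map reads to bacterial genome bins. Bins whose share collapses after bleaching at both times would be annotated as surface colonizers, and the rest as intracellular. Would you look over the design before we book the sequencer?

Your annotation rests entirely on the response to bleach, and changing the sequencing method does not turn that into an observation of location. In 16S data from Cladocopium, a chlamydial symbiont found both within the cells and on their walls shrinks to a few percent or less after bleaching. It does so by day and by night, so agreement between your harvests would offer no protection. I can't predict whether any of your bins will do likewise.

Keep the sampling scheme, but add a filtrate sample to assess association, and fix some rinsed, unbleached cells at each harvest. Tabulate each bin's share under both treatments. Those shares come from different totals, so their quotient is not the proportion inside.

For each candidate, obtain a specific rRNA probe and an antisense control for fluorescence in situ hybridization. Score internal and wall-bound signals in orthogonal confocal views of a few dozen positive cells. Unambiguous internal signal makes the taxon at least partly intracellular, and with cells this small I would confirm it by transmission electron microscopy.

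Book the sequencer, and annotate collapsing bins as closely associated and unlocated until you have those images.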